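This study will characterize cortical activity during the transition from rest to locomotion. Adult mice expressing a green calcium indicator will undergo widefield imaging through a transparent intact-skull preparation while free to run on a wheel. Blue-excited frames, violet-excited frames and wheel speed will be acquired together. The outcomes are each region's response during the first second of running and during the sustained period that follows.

The customary analysis would correct with 405 nm, test against baseline, and call any quick increase neural. We will not rely on this, because blood-related absorption changes under intact skull can generate quick brightening and later dimming without an indicator, and both may outlast that correction.

The primary comparison will therefore be with GFP-only mice matched for surgery, expression pattern, optics and behavior. Any drug will be given to both groups. Each will receive the same correction and normalization, ΔF/F = (F − F0)/F0, with F0 measured before onset. Regional traces will be compared at equivalent speeds.

We will accept the correction only if GFP is flat in both outcome periods, using held-out animals if it was calibrated on GFP. Calcium responses must clearly exceed controls in an approximate indicator-minus-GFP estimate, bootstrapped over mice and then onsets.

A subset of each group will receive glass windows, which should greatly reduce the early artifact but not the late one. Key findings will be checked electrophysiologically. Without usable controls, we will report the neural contribution as unresolved.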